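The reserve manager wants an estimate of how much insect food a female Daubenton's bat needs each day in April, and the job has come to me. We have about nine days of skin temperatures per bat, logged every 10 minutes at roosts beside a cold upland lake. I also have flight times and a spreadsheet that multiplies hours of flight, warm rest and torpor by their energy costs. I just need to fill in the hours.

I should separate torpor from warm rest at each bat's 80th percentile minus 3°C, calculated from all its valid, calibrated readings. April bats may stay cold for days and still read cool at emergence, so a cutoff based on the mode or the departure reading could be far too low. I would then charge cheap torpid hours at the expensive resting rate and overstate the food requirement.

Before filling in anything, I will plot each percentile to see that it lands among warm readings. That takes a record more than about one-fifth warm. Cutoffs in the twenties or long cold stretches labelled as rest signal failure.

Then I will total runs of at least two readings below the cutoff, skipping days missing over an hour. For bats that fail, torpor hours are lower bounds, which pushes their food estimates upward.

The rule is physiologically unvalidated, so I will recalculate the budget with a higher percentile, with other margins, and without those bats, and give the manager the range.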